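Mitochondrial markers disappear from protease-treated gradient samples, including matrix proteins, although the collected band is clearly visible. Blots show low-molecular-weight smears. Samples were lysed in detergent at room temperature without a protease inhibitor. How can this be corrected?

Most likely the protease is still active when you add detergent, so it digests the newly exposed matrix proteins. That explains the smears despite a good band. Stop the protease before the gradient and keep it inhibited through lysis.

- For proteinase K, end the digest with 2 mM fresh PMSF for 10 minutes on ice. For trypsin, use a five- to tenfold weight excess of soybean trypsin inhibitor.
- Wash the mitochondria before loading and after collecting the band, using cold isolation buffer with inhibitor. Add PMSF just before use because it decays quickly in water.
- Add preheated SDS sample buffer to the pellet and heat immediately at 95 °C for 5 minutes, since proteinase K works well in lukewarm SDS. For native lysates, work on ice with PMSF and an inhibitor cocktail.

Less likely, the protease entered damaged mitochondria during the digest. To check, split one treated band between your old lysis and the new method, and run a no-protease control. If HSP60 or citrate synthase returns, lysis was the problem. If only the control retains it, use fresh, gently homogenized mitochondria in isotonic buffer and titrate the protease, starting at 10 to 50 µg/mL for 15 minutes on ice.

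Should smearing persist, precipitate the washed sample with 10% TCA and rinse with cold acetone before adding sample buffer.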